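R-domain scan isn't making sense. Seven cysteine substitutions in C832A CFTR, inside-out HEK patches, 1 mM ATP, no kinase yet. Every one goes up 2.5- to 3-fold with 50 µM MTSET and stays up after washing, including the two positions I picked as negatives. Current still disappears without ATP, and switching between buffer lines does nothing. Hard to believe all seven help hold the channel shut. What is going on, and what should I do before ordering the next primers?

My best bet is that you're seeing the background respond. C832A leaves 17 native cysteines, and cytoplasmic MTSET can give the parent itself a lasting two- to threefold increase, with or without PKA. This varies between labs, so hold the primers and test the parent with the identical protocol on four or five patches.

If the parent responds, count only sites that significantly exceed it, which probably means none of these seven. Apply 5 to 10 mM DTT for a few minutes. Reversal supports cysteine modification. You can keep scanning for larger effects in C832A. For subtle ones, move to a background with more of the cytoplasmic cysteines removed, or to Cys-less CFTR, which usually needs V510A and growth at about 27 °C to traffic well. Confirm that it ignores MTSET before rebuilding two candidates and one negative.

If DTT does not reverse it, run fully hydrolyzed MTSET, left overnight in buffer with ATP added fresh, through the actual reagent line. An increase then points to the solution or tubing, such as PKA carried over from earlier experiments, so replace both. If even Cys-less responds, suspect an associated protein in the patch.

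If the parent is flat, your introduced cysteines are responsible, and adding charge or bulk almost anywhere in this disordered domain may weaken its inhibition. Compare glutamate substitution and small, neutral MMTS at two positions to separate those effects. Avoid MTSES unless your parent tolerates it, since even 50 µM can inhibit C832A strongly and irreversibly.

Finish each patch with PKA and ATP so you can express responses against the activated current, since fold changes from a tiny unphosphorylated baseline can mislead. Background stimulation should also roughly cancel in that ratio.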